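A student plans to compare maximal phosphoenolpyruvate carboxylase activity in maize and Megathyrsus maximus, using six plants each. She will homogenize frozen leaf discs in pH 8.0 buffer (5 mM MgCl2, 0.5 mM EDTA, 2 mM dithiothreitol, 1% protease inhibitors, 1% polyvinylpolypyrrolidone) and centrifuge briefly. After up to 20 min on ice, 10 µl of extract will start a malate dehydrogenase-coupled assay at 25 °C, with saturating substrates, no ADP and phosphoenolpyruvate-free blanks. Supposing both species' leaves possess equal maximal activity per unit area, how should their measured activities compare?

The measured activities may well differ despite equal activity in the leaves, because holding these extracts on ice can make them read low. C4 phosphoenolpyruvate carboxylase can be cold-labile: its active tetramer dissociates within minutes in dilute, mildly alkaline extracts. Magnesium offers some protection, but this buffer lacks a stabilizer such as glycerol, and protease inhibitors cannot prevent dissociation. Sensitivity varies between species, so the losses need not cancel, and neither blanks nor replication will correct them.

She should keep extracts at room temperature and assay them promptly after a fixed interval. Following split extracts for 20 minutes, warm and on ice, would establish each species' loss.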